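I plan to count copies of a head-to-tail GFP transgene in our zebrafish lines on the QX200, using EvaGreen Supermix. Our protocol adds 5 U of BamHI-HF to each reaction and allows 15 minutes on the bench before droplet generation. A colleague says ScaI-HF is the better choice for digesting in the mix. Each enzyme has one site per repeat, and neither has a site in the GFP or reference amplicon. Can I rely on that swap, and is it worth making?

Make the swap. With your present protocol, BamHI-HF leaves genomic DNA mostly intact, vendor recommendations notwithstanding. Transgene copies that remain joined travel into one droplet and register once, so you would probably underestimate your arrays.

ScaI-HF does cut genomic DNA in that supermix in 15 minutes at room temperature. You can rely on that much. It also leaves some plasmid circular under those conditions, so I would stop short of promising that it separates every repeat. Here is how I would proceed.

1. Put about 140 ng of zebrafish DNA in 22 µL of 1× supermix with 5.5 U of ScaI-HF, and leave it on the bench for 15 minutes.
2. Prepare the same amount of DNA without enzyme, and digest a third portion with ScaI-HF in its supplied buffer at 37 °C.
3. Promptly run all three on an agarose gel. The buffer digest shows what success looks like, but only the supermix lane tells you what will enter your droplets.
4. Proceed if that lane is a smear resembling the buffer digest. If it retains the high band of untreated DNA, choose another enzyme with suitable sites and repeat the gel.
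5. Run the revised ddPCR with no-template blanks and a freshly prepared standard before measuring the lines.

If you were tied to BamHI-HF, I would first try 15 minutes at 37 °C before making droplets. It cuts in the mix at that temperature, though I could not tell you that it finishes the job or that warming leaves your counts unaffected. A separate digest diluted into the mix is another option, but I have no grounds to call it superior, and the handling could lose DNA or introduce false positives.

Your ScaI sites are where you need them, so order ScaI-HF, run the three lanes, and type your fish with it once the checks pass.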